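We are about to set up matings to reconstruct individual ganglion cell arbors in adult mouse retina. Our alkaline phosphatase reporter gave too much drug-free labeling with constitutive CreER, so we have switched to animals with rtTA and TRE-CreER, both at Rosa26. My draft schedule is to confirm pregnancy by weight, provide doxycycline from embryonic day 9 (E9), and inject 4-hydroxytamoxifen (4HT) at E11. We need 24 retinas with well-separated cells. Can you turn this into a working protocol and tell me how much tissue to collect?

Move the doxycycline start to E3, counted from the plug date, before you can confirm pregnancy. A Tet-responsive promoter left idle can lose inducibility during development, probably through epigenetic silencing. With your alleles, starting after about E5 gives few or no labeled cells, and extra 4HT cannot make up for missing CreER. Aim for E2–E4, since exposure from conception allows some recombination without 4HT.

1. Check plugs every morning and schedule doxycycline for every plugged female.
2. Supply 1 mg/mL in drinking water from E3 until a day after the injection. This is a reasonable pilot concentration, though it is not a validated optimum.
3. Give one intraperitoneal 4HT injection at E11. Vary its dose between dams while holding the doxycycline schedule fixed.
4. Include doxycycline-only litters to measure background. As positive controls, give other dams doxycycline from conception plus 4HT.
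5. Score each retina as blank, sparse (1–50 cells), or denser. Choose the regimen that gives the most traceable retinas.
6. Collect at least N/p retinas across several litters, where N is the number needed and p is the pilot's usable fraction. If half are usable, you need at least 24/0.5 = 48. Expect about a third to be blank even with a good regimen.

If a whole group is blank, verify its doxycycline start before raising 4HT, bearing in mind that an early start does not guarantee labeling. If doxycycline-only controls contain labeled cells, lower the concentration or start at E4. Inspect the spatial distribution too. Patches may reflect early clones that stayed inducible, so do not count each as one recombination event.

The window rests on coarse scoring with one driver, and silencing is an inferred explanation. You can check the timing effect by keeping one pilot group on your E9 schedule. Repeat the calibration if you change reporters.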